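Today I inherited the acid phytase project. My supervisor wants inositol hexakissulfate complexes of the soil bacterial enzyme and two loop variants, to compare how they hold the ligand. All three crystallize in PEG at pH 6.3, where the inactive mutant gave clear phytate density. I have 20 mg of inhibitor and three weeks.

Simply spiking the drops could leave every site empty. Phytate binding at 6.3 does not vouch for its sulfated mimic, whose potency can drop roughly a hundredfold over 2.5 pH units. That may not hold for every phytase, so I will first measure IC50 from pH 6.3 down to 2.5 at constant substrate. Grown crystals will then go wherever inhibition is greatest and diffraction survives, in fresh precipitant with 0.6 M buffer to hold the pH and almost saturated inhibitor. My cryoprotectant will keep that same pH, buffer and inhibitor concentration.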